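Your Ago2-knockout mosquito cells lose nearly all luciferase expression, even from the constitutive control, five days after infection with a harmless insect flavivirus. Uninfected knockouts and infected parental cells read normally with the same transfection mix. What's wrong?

My best bet is that the virus isn't harmless without Ago2. RNAi normally holds it in check, so by day five the knockouts may be sick or dying while the parental cells look fine. Your controls argue against a bad transfection mix or the knockout alone being responsible.

There are three likely routes to the lost signal:

1. The cells have died or detached. Inspect the wells and count viable cells. If numbers fall in line with luciferase, read at day two, since damage can start around days three to four. You can also try tenfold and hundredfold less virus, though that may only delay it.
2. The cells survive but express little. Luciferase per viable cell will be low, and an earlier readout is again the fix.
3. The cells transfect poorly once infected. If you transfect after infection, check with a GFP plasmid and try transfecting first.

Next time, run parental and knockout cells, with and without virus, and measure viability, viral RNA and raw luciferase on days one, two, three and five. For viability, use microscopy plus MTT, expressed as a percentage of each line's own mock. Falling viability in the infected knockouts, especially with higher viral loads ahead of the collapse, would support this explanation. Confirm with Ago2 rescue or a second knockout clone. If loads are similar, test the stock for a contaminating virus.

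Don't use the day five reporter ratios, since normalising to a collapsed control makes them meaningless. Compare the lines only while both are similarly healthy.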